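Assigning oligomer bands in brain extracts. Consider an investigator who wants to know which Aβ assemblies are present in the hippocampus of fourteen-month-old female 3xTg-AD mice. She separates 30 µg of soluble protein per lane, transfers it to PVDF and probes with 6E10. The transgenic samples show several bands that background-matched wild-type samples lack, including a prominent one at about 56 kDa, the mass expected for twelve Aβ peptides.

Run lysate from a mouse expressing human tau but no human APP before calling this band an oligomer. Such lysate can give a 6E10 band near 55 kDa, so the entire apparent dodecamer signal might be something else. Wild-type tissue cannot expose this problem, since it lacks every transgene.

Choose rTg4510 or JNPL3, which share the P301L mutation of 3xTg-AD, and match age, region and extraction. Include an APP transgenic without human tau, a wild-type and synthetic Aβ. Probe one duplicate with secondary alone to reveal IgG heavy chain, and another for total human tau. A blank control is informative only if its tau content equals or exceeds that of the samples.

Suspect cross-reactivity if the tau-only band needs primary antibody and comigrates with tau. Leave the corresponding experimental band out of Aβ totals, and never subtract the control, because expression differs between lines. Pursue identification with tau versus mock immunodepletion and Aβ end-specific antibodies.

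This precaution rests on limited evidence. Tau is unconfirmed as the source, and other lines may behave differently.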